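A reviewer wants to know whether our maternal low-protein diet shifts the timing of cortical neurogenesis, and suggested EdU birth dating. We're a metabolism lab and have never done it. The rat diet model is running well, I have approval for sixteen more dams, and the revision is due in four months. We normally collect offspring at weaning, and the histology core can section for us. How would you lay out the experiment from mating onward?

I'd give each dam one EdU pulse, either early or late in neurogenesis, and collect offspring at weaning as usual. Two diets at E14 and E18 gives four litters per group. That will only detect fairly large shifts, and a third date would spread the dams too thinly.

- Confirm that your approval covers EdU, and keep the diet schedule identical to the paper's.
- Mate overnight and call the sperm-positive morning E0. Run both diets in each cohort.
- Inject 25 mg/kg intraperitoneally, using one dose and time of day throughout. That labels well, while higher doses, including the 50 mg/kg familiar from BrdU, can reduce litter size because EdU is more toxic. EdU dissolves at 5 mg/mL in warm saline. E14 mainly labels deep-layer neurons, and E18 mainly upper-layer ones.
- Record delivery dates, litter sizes and weights, and cull to eight pups by P2 if that matches your model.
- At P21, perfuse two pups of each sex per litter with 4% paraformaldehyde, postfix overnight and sink in 30% sucrose. Request 40 µm coronal sections through somatosensory cortex.
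- Use a commercial click kit, followed by Ctip2 and Cux1 antibodies for deep and upper layers, plus DAPI. Stain both diets together, making the ascorbate additive fresh.
- Count three or four matched sections per pup blind, in ten bins from pia to white matter. Score strongly labeled nuclei against a fixed threshold, since further divisions dilute the label.

Compare the distribution and layer identity of labeled cells, with litter as your replicate. A delay would put cells born on a given day in deeper layers. Fewer cells in the same layers could instead reflect reduced proliferation or EdU delivery.

Mating to collection takes about six weeks, so allow two months with staggered breeding, plus any dietary lead-in, and another month for histology. Stain a spare pup from the first cull to catch labeling problems early. EdU tolerance on low protein is uncertain, so also compare the first litter sizes with your records for each diet. If they're small and labeling is strong, move toward 10 mg/kg in both diets and account for cohort in the analysis. If time gets tight, collect at P10, when migration is essentially complete. If several dams fail to conceive, prioritize E18 so you have one adequately replicated comparison.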